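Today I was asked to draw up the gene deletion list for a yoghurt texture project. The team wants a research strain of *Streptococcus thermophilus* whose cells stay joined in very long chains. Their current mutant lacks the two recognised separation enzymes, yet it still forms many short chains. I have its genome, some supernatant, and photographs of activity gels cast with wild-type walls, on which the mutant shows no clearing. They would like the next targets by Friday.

Most people would cross off hydrolases and move to other genes. I could lose the right target that way, since slight cutting may leave well cross-linked walls looking untouched. First I need gels containing autoclaved cells of a verified, less cross-linked derivative of our starter. Another strain's walls might not suit the enzyme. I will use stripped and unstripped cells, because removing polymers can help or abolish digestion. This is unproven in our species, so parental cells get identical treatment. Proteins identified at any new band become my deletion candidates.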